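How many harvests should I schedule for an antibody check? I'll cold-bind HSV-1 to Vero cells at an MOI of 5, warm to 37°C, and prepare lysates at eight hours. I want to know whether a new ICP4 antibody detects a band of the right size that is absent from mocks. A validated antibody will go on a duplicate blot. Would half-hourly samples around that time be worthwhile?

You are pooling cells that start together but can progress unevenly, which blurs any attempt to assign an event to a stage. HSV-1 expression begins over roughly three hours under your conditions, probably owing largely to variation after nuclear entry. People resolving early transitions therefore benefit from 39°C and an MOI near 20.

Your cells will be staggered too, but that misleads only when the conclusion depends on timing. Yours depends on band identity. ICP4 is readily detectable by eight hours, and both antibodies will see the same lysate, whichever cells made the protein first.

One harvest is enough. Keep your dose, bind for an hour at 4°C, wash, and incubate at 37°C. Collect infected and mock wells at eight hours, load equal protein, and compare the two antibodies' bands.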